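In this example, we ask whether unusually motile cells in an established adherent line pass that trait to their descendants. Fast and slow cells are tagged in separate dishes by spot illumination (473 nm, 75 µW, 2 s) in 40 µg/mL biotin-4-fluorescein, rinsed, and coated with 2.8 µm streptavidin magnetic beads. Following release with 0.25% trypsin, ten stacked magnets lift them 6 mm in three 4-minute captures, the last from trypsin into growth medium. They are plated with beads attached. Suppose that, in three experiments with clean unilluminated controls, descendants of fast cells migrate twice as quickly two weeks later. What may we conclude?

Following a chosen cell through, I first wonder whether it survives. It receives 150 µJ of blue light in dye, sits in trypsin for roughly ten minutes or more, and is pulled by its beads. Some cells could die or stop dividing, but an established line usually tolerates this, and descendants were obtained three times. Fast and slow cells get the same handling, so losses should mainly reduce yield. To create a twofold difference, they would have to select oppositely for lasting motility in the two groups, which seems unlikely.

Next I ask what else reaches the final dish. The clean unilluminated controls argue against untagged passengers, which would narrow the difference anyway. Beads come along and might hinder crawling at first, but two weeks allows roughly ten or more divisions, leaving most descendants bead-free. Neither beads nor acute stress should explain the final speeds.

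I would conclude that motility differences in this line are heritable over at least two weeks, with fast founders producing descendants that migrate about twice as quickly as those of slow founders. That applies to the cells that were recovered and grew. It doesn't tell me whether the basis is genetic or epigenetic, whether every founder transmits it, or whether it lasts indefinitely.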